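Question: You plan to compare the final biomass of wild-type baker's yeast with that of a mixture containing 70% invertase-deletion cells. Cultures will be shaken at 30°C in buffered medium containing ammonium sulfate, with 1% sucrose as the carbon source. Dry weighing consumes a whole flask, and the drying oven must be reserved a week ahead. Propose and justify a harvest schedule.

Model answer: The cultures differ in how many cells carry out a digestion that serves the whole flask. Reducing that share may simply delay growth. It may also cut the final yield, probably because cells that make no enzyme intercept food that its makers need to reproduce. A single early measurement cannot tell these outcomes apart.

Invertase splits sucrose outside the cell membrane, so deletion cells can take up sugar released by the wild type. Harvesting everything when the wild type finishes could catch the mixture still growing, and a delay would be reported as lost biomass.

The outcome cannot be borrowed from another species, because results are mixed. In Bacillus on protein, 80% non-producers can stop measurable growth, yet some fungal mixtures on sucrose catch up with pure producers, given nearly twice as long.

The schedule should therefore come from a pilot followed by optical density. Grow 0%, 20%, 50% and 70% deletion cells at 1% sucrose and at a lower concentration, with glucose controls in which both strains should grow. Allow at least twice the wild type's time, and continue while any curve is rising. Then reserve the oven so that each culture is harvested at its own plateau.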